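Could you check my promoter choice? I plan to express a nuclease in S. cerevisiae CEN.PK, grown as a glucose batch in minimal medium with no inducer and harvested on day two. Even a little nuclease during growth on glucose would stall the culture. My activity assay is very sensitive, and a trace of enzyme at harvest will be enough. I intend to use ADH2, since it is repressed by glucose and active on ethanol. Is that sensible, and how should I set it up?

Yes, use ADH2. The time to reconsider it is when you need plenty of protein late in this kind of batch. In CEN.PK in minimal medium, it is strong on fresh ethanol but roughly 30-fold weaker when cells consume their own ethanol after glucose runs out. For yield, SSA1 and HXT7 would be the first promoters to try.

You need only a trace, however, and early expression would ruin the culture. Staying off on glucose therefore matters more than strength, and ADH2 does stay off. SSA1 gives some expression during glucose growth, so switching to it would buy protein you don't need at the expense of growth.

Keep transformation plates and precultures on ample glucose, and passage the precultures before they exhaust it. Run the batch beside an empty-vector control, following optical density and confirming that glucose is gone before you harvest. Assay both extracts so that you can subtract the host's own nuclease activity. Build the ADH2 construct and keep your day-two harvest.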